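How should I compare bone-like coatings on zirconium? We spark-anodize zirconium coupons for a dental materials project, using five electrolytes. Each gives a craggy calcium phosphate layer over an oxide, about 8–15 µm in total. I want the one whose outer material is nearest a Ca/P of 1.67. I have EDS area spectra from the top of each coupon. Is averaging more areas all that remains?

More areas will improve precision but leave any bias. On rough anodized titanium, top-down Ca/P can exceed cross-section values by as much as 0.5 or so, unevenly enough to reorder recipes. Your coatings have similar geometry, so measure flat sections before choosing.

Record thin-film diffraction first. Cut perpendicular to the surface, embed in conductive resin, polish, and check that the coating's edge is intact. Run at least three separate line scans per electrolyte from metal to resin at 12 kV, with about three points per micrometer. Keep the outermost 2 µm, leaving out pores, resin and inner oxide. Divide mean Ca by mean P, both in atomic percent, and compare the means and spreads across electrolytes.

Zirconium adds a complication: its L line overlaps the phosphorus K line. Inspect the peak fit, and use wavelength-dispersive analysis if zirconium appears in your window.

Evidence for this approach is limited even on titanium, so see whether your ranking agrees with diffraction. Report your existing readings too, since wet polishing can dissolve calcium salts.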